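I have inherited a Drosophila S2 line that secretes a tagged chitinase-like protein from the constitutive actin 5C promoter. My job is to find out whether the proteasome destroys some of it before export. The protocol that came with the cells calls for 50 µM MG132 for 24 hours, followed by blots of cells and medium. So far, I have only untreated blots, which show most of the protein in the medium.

My first thought is to look for a stronger band, but that assumes synthesis holds steady. A constitutive promoter cannot promise that. Protein is roughly translation rate × mRNA / (degradation + secretion rate constants). If secretion dominates, blocking degradation gains me little, while losing transcript could weaken both bands severalfold.

The evidence for that reversal is narrow and comes from another system, so I need to check these cells myself.

I will pilot 1–10 µM for 2–8 hours against DMSO, choosing the mildest condition that builds up polyubiquitin while preserving viability and transgene mRNA. Above all, every blotted condition needs RT-qPCR. I will use DNase and controls without reverse transcriptase, confirm stable reference genes at equal RNA input, and calculate 2^(−ΔΔCt). I will blot the insoluble pellet too.

If transcript and protein both fall, I cannot conclude anything about the proteasome from that blot. I will then run a short chase, counting cells plus medium, and look for slower loss with both MG132 and epoxomicin.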